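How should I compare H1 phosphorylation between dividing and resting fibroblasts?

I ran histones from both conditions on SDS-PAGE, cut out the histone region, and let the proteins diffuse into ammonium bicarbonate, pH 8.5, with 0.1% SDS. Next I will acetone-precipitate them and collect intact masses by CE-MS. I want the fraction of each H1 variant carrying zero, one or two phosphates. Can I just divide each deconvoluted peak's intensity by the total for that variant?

Best answer: That gives a reasonable estimate, but change your cleanup first. Acetone precipitation from basic SDS eluates can leave H1 undetectable and create +98 Da satellites that masquerade as modified histones. Neither ice nor a shorter incubation reliably prevents this.

Instead, add one-third volume of 100% (w/v) trichloroacetic acid, giving about 25%, which retains H1. Chill on ice for 30 minutes and spin. Use cold acetone only to wash the acidified pellet, and dry it before redissolving. Before counting phosphates, confirm that a standard processed alongside keeps H1 and gains no satellites.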